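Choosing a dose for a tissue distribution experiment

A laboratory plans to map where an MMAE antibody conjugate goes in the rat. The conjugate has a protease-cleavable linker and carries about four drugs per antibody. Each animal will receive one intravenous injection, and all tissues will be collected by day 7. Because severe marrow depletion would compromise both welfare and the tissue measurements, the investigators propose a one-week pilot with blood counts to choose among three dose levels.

Match the pilot's schedule to the exposure that the main experiment will actually involve. Here that means one injection and a week of observation, just as proposed.

A longer design becomes necessary when the question is whether cleavage by neutrophil proteases contributes to marrow toxicity. Limited evidence suggests that such injury accumulates, so linkers of equal hydrophobicity can look alike at first and separate only with continued treatment. That comparison needs four weekly doses and a readout on days 22 to 29. The distribution animals, however, will never receive a second dose or remain on study beyond day 7. Only acute injury can affect them, and the ordinary short screen measures it directly.

The pilot proceeds as follows.

1. Randomly assign rats to vehicle or one of the three dose levels. Use the strain, sex, age and conjugate lot intended for the main experiment.
2. Inject once on day 1. Start with the lowest level if the conjugate is hydrophobic, since such conjugates can severely deplete marrow after a single 10 mg/kg dose.
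3. Record body weight and clinical signs daily, with humane endpoints agreed in advance.
4. Count reticulocytes and neutrophils on days 5 and 7. The earlier sample helps to catch a brief fall that may already be recovering by the end of the week.
5. Collect sternum and femur on day 7, and grade myeloid and erythroid cellularity.
6. Compare each group with the concurrent vehicle group. Choose a dose that is high enough for the tissue assay while keeping counts, cellularity and clinical condition within the preset limits.

Report the chosen level as tolerated for one administration through day 7. That is all the distribution experiment requires, and three more weeks of dosing would add animal burden without improving the choice.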